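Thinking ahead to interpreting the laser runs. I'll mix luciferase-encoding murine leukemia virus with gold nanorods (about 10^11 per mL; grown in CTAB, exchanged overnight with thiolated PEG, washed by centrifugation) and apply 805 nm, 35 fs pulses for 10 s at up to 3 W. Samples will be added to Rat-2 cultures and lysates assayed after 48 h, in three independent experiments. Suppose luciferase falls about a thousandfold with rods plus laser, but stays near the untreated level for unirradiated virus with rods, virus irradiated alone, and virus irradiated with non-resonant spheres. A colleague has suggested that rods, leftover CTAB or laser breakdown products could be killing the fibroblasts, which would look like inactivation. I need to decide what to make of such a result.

Let's start with what a luciferase infectivity assay assumes. It was built for virus in harmless medium, and it needs healthy, dividing cells. Does our inoculum respect that? Unirradiated virus with rods delivers the same gold and leftover CTAB and gives a normal signal, so neither is harming the assay. Virus irradiated alone likewise clears ordinary photoproducts of the medium.

That leaves something released only when resonant rods are irradiated. To mimic our result, it would have to remove about 99.9% of the cells' reporting capacity. We have roughly ten micrograms of gold per mL, and even a full CTAB coat would amount to only a few micromolar. PEG exchange and washing remove most of that, and addition to the culture dilutes the rest. Short-lived radicals will be gone before transfer, and reshaped gold is fairly inert. Toxicity on the required scale is therefore very unlikely, and killing that extensive would be obvious under the microscope.

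We should read the result as a real, roughly three-log loss of infectivity requiring both resonant rods and laser, although it does not identify the mechanism. To answer the colleague directly, we can irradiate rods without virus, add them to cells with untreated virus, and expect normal luciferase.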